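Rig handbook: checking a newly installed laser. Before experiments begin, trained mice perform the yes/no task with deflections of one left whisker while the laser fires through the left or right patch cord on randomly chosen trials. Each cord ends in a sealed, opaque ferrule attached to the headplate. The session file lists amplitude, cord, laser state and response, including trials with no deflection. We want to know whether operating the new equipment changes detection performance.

Most people would simply compare each side with laser-off trials, and that is correct here.

1. Use the existing conditions. One-sided cortical silencing can bias reports toward "no" contralaterally and "yes" ipsilaterally, which calls for bilateral trials, but sealed ferrules silence nothing.

2. Compare logistic slopes, intercepts and false alarms within mice, because shutter clicks could distract or cue them.

3. Mask any cue and retest, so that it cannot contaminate experiments.

4. Check for the silencing bias once light actually reaches cortex, because reports of it vary among labs.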